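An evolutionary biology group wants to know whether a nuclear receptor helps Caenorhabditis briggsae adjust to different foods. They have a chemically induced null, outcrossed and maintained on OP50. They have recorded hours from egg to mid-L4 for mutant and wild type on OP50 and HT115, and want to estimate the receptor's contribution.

The mutant inherits both the receptor lesion and any surviving background mutations. Treating their effects as additive, its delay relative to wild type on food f is

D(f) = G(f) + B(f),

where G comes from the gene and B from the background. Subtracting D(OP50) from D(HT115) removes B only if B ignores diet. It need not: the background copper-importer mutation in C. elegans RB2355 is almost harmless on OP50 but severe on HT115 alone.

A comparable CRISPR null made in your wild type lacks that background, so its delay I estimates G. Therefore

B(HT115) ≈ D(HT115) − I(HT115).

Measure both delays from bleached eggs on pure HT115, because even 1% OP50 can shrink B and produce false agreement. Test several outcrossed lines, each in three replicates of over 50 animals, allowing at least five days. Keep lines whose difference is near zero, and confirm any shared delay by rescue with the receptor gene.

The precedent is one C. elegans stock, so only this comparison will tell you whether your C. briggsae line is affected.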